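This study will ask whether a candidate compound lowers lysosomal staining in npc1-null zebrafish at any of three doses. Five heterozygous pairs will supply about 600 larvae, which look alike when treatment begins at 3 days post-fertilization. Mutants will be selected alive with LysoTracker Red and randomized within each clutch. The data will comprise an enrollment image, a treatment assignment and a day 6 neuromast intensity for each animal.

Eligibility will depend on dye remaining after a two-hour washout. Initial brightness differs too little between genotypes, and mistakenly enrolled siblings would mimic successful treatment.

Larvae will receive 1 µM dye for one hour, three rinses, and two hours in dye-free egg water at 28.5°C, protected from light throughout. Only those with persistently bright olfactory placodes will be enrolled. If parallel wild types have not faded, scoring will be postponed and the water changed. A positive fraction well above one quarter will prompt the same action.

Because the interval has little supporting evidence, a pilot will score larvae at one, two and three hours and then genotype them all. We will fix the timing using purity (mutants selected divided by larvae selected) and recovery (mutants selected divided by all mutants).

The primary analysis will compare restained neuromast intensity between each dose and vehicle, accounting for clutch. Enrolled larvae, including all apparent responders, will be genotyped afterward and non-mutants excluded. Reduced staining will not be interpreted as systemic benefit.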